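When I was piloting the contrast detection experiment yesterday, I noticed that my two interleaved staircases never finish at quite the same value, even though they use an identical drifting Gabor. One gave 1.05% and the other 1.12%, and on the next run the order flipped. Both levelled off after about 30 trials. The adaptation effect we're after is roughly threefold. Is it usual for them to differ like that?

Yes, that is entirely usual, and yours agree well. A staircase estimates threshold from a limited number of probabilistic responses, so two identical ones will rarely finish at the same value. Your 1.05% and 1.12% differ by about 7%, or 0.03 log units, and differences of 0.05 to 0.1 log units are common for short runs. Both levelling off, with the order flipping between runs, is just what you would expect from sampling noise.

A threefold adaptation effect is about 0.48 log units, roughly 17 times the gap you noticed, so you have plenty of precision. Keep both staircases, since interleaving makes the next contrast harder to predict. Give each about 50 to 60 trials so that you have enough after they settle, and estimate threshold from the last six to eight reversals rather than the final value. Then take the geometric mean of the pair, which here is 1.08%.

For the adapted condition, start the staircases comfortably above the expected threshold of about 3.3%, say at 6 to 8%, so that the first few targets are visible. Collect the baseline first so that lingering adaptation cannot raise it, and go ahead with the experiment.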